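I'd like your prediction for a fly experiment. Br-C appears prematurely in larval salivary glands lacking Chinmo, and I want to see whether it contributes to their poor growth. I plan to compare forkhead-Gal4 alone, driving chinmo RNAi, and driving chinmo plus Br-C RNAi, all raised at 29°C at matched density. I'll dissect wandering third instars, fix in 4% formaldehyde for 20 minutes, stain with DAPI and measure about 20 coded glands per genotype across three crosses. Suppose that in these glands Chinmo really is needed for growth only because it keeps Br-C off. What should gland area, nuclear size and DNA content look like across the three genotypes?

Your readout starts with a fixed number of gland cells, which grow by endoreplication. Forkhead-Gal4 is active from embryogenesis, so both hairpins should be present before most of that growth. If premature Br-C curtails the endocycles, removing it should restore DNA first, with nuclear and cell size following.

The weak link could be Gal4 shared between two constructs, leaving enough Br-C to block growth. However, this is a strong driver, 29°C favours its activity, and Br-C transcripts will meet the hairpin as they appear. Substantial residual protein would be needed to hide a rescue, so I'd expect at worst a modest shortfall. Dilution could also weaken chinmo knockdown and mimic rescue, though one extra construct is unlikely to erase a strong phenotype. Staining for both proteins, or adding a neutral hairpin to the single knockdown, would check this.

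At dissection, area also includes stored glue, whose production needs the normal late rise in Br-C. Double-knockdown glands may therefore be somewhat slimmer even with their DNA restored. That should be small beside the loss of several endocycles, each of which doubles the DNA. Integrate DAPI over whole nuclei, since mean brightness loses the contribution of nuclear volume.

Under your hypothesis, driver-only glands should be large with big polytene nuclei, and chinmo RNAi glands should be much smaller, with small nuclei and markedly less DNA. The double knockdown should return to near control on all three measures, with nuclear size and DNA content giving the cleanest rescue and area possibly falling a little short.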